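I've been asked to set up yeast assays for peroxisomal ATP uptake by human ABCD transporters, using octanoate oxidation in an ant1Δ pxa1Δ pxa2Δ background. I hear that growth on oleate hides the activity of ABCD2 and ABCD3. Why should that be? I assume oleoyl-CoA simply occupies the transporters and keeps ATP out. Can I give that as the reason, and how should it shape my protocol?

I can rely on the effect itself. Both proteins raise oxidation in ethanol-grown cells, and neither gives a significant gain in oleate-grown cells. ABCD1 shows up either way.

My explanation is likely, but it hasn't been established. Cells do turn oleate into oleoyl-CoA, and competition fits the way C22:0, a precursor of an ABCD1 substrate, lowers both oxidation and peroxisomal ATP when added to ABCD1 cells in oleate medium. But a different carbon source might instead change how much transporter is present, or which cofactor limits oxidation. Ethanol works whichever is true, so I needn't settle this before starting.

The cultures matter most, then. I'll grow them overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and the necessary supplements, keeping oleate and Tween 80 out. The empty vector and my ABCD1 positive control get exactly the same treatment.

The next day I'll wash the cells, adjust them to an OD600 of 1 in 9 g/L NaCl, and dilute them tenfold into saline holding 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. After an hour at 28°C in sealed vials, I'll stop them with perchloric acid and catch the CO₂ in NaOH overnight. Labelled CO₂ plus acid-soluble products is the number to compare with empty vector.

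Since oxidation needs CoA too, a gain only implies ATP transport indirectly. I'll first try a peroxisomal ATeam sensor, with nonbinding and cytosolic versions as controls. It works for oleate-grown cells in 25 mM MES at pH 6 with 2% glucose, so I'll borrow that buffer for my ethanol-grown cells. If peroxisomal ATP exceeds the empty-vector level, I'll argue for ATP uptake. Otherwise I'll claim only increased oxidation.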